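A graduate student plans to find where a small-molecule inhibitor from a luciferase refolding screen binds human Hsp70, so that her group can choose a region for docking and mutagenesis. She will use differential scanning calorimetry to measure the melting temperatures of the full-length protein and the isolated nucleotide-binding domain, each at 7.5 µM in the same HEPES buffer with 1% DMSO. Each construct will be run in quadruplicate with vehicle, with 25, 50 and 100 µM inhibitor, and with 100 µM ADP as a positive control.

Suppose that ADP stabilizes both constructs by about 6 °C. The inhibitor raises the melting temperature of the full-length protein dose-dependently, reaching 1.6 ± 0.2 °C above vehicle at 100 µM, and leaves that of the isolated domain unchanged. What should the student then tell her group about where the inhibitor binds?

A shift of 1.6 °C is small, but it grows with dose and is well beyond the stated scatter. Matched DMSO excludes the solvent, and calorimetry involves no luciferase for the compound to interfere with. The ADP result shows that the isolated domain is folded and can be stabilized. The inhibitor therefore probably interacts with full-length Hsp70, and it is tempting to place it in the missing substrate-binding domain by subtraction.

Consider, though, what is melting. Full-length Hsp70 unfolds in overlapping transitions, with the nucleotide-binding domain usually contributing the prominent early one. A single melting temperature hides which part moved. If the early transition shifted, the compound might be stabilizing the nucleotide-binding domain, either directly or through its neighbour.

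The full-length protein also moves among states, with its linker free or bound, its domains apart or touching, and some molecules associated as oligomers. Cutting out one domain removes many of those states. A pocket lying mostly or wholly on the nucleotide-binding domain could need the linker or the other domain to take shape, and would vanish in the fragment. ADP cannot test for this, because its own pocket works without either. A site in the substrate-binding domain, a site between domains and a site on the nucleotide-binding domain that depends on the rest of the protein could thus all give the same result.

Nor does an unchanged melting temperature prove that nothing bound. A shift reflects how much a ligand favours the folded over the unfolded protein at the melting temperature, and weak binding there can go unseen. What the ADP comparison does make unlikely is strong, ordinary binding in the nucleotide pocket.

But need there be a pocket at all? The shift is only 1.6 °C at 100 µM, with no plateau shown, and the region she removed is built to hold hydrophobic segments. A greasy molecule sticking weakly to such surfaces could stabilize the whole protein, do so more at higher doses, and leave the fragment untouched. Neither vehicle nor ADP tests for that, and another truncation would share the same ambiguity.

She should tell her group that the effect depends on more than the nucleotide-binding domain, but that she has no evidence yet of a specific site. She should run a mild detergent such as CHAPS at the inhibitor's concentrations on both constructs. Detergent shifts vary in size and direction between proteins and labs, so she needs her own measurement. If it gives the same pattern, her scans cannot establish a site. She should also test binding independently by surface plasmon resonance. Docking and mutagenesis should wait until that binding saturates with a plausible stoichiometry.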